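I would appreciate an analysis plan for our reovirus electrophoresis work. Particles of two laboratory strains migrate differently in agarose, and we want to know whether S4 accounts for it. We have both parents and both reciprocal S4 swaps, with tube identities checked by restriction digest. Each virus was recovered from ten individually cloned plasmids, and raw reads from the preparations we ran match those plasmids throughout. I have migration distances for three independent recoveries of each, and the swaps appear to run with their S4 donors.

You can compare the four genotypes directly. I would hesitate if these were progeny of a coinfection, cloned by dilution and known only by their digests. Such stocks can retain a segment from both parents or carry unnoticed mutations. Yours began with a single version of each segment, and the measured preparations match their plasmids, so there is no reason to subclone them.

1. Express each distance relative to a common reference on the same gel, so that runs are comparable.
2. Average any repeated lanes, and treat each independent recovery as one replicate.
3. Fit a linear model with S4 origin, strain background and their interaction. Include gel as a blocking factor if you used several.
4. Estimate the S4 effect in each background, with confidence intervals, and compare it with the gap between the parents.

If each swap shifts migration by essentially the whole gap, conclude that S4 accounts for the difference. A partial shift, or one that depends on background, means that other segments contribute as well.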